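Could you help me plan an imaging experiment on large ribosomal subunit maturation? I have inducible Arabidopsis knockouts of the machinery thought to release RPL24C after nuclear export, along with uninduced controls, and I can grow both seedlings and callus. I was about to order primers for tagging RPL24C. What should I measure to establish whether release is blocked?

Make YFP-NOG1-1 your main construct. Tagging the substrate works in cultured human cells, where it starts mostly nuclear. In Arabidopsis meristems, RPL24C-YFP is about as bright in the cytosol as in the nucleolus, and blocking release lowers its cytosolic signal. Fluorescence counts both free and bound molecules, so the total can drop while more protein sits on particles. Waiting for an increase would give you a false negative.

NOG1-1 offers a nearly empty cytosol against which to see accumulation. Its yeast counterpart leaves the particle only after the RPL24C equivalent has gone, and we infer the same order in plants.

1. Tag NOG1-1 at its N terminus and introduce it into your lines. Keep BUD20-YFP in reserve, as its support is only qualitative.
2. Look at uninduced roots before going further. You need bright nucleoli and faint cytosol. If the two are comparable, change reporter.
3. Treat some seedlings with leptomycin B at 10 µg/mL. A shuttling reporter should be retained in the nucleus.
4. Photograph induced and control meristems after about three days, keeping every acquisition setting the same. Where available, loss of a second fluorescent tag on the targeted protein identifies the knockout cells.
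5. Subtract background from mean cytosolic intensity and look for an increase. You can also report (cytosol − background)/(nucleus − background), but a fading nucleus raises that ratio by itself.
6. Decide what counts as an increase from the variation among your control roots. The imaging evidence is limited and supports only a direction of change.
7. Harvest callus six days after induction, isolate cytosolic 60S fractions on sucrose gradients, and compare them by mass spectrometry, normalized to total signal. Look for enrichment of RPL24C, NOG1-1 and BUD20 together.

That last measurement ties the images to RPL24C retention, since other maturation faults could also move NOG1-1.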